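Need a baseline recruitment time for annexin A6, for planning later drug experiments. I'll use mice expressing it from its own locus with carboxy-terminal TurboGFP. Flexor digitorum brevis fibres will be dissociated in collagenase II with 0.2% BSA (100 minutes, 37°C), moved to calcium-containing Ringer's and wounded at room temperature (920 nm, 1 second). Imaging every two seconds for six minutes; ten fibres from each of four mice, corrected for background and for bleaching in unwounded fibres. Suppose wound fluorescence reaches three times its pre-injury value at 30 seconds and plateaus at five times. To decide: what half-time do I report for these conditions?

Let's follow the annexin from the gene to the number. It is made from its own locus, so we avoid the overexpression that often drives fusion proteins into the wrong places. Could TurboGFP still misdirect it? The tag can dimerise and might alter binding somewhat. To spoil our measurement, though, it would have to trap much of the protein or change its movement substantially, and a prompt fivefold accumulation at the wound is what we expect of functional annexin A6. A subtle difference from untagged protein remains possible, but our drug experiments will use the same fusion.

Next the protein goes through dissociation. Collagenase stays outside intact fibres, while annexin stays inside. Fibres damaged during isolation could leak it or recruit it early when calcium returns, but these generally hypercontract and are easy to recognise. In healthy fibres, our pool should reach the experiment intact.

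Then we wound, calcium enters, and annexin binds the injured membrane. Some escapes, some is bleached by the pulse, and most stays elsewhere in the fibre. Unwounded fibres correct for imaging bleaching but cannot capture that local loss. How much could it matter? Even if the entire starting signal at the spot were permanently lost, the midpoint would move only from 3 to 2.5. In practice, mobile protein should replenish such a small region within seconds, so the effect should be much smaller. Two-second frames resolve the rise comfortably, and six minutes captures the stated plateau.

Finally, we turn fluorescence into time. The signal climbs from 1 to 5, so half of the increase is reached at 3, which occurs at 30 seconds. We report a recruitment half-time of about 30 seconds after wounding for annexin A6–TurboGFP in these fibres, in calcium-containing Ringer's at room temperature, with the fivefold plateau recorded alongside it for the drug comparisons.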